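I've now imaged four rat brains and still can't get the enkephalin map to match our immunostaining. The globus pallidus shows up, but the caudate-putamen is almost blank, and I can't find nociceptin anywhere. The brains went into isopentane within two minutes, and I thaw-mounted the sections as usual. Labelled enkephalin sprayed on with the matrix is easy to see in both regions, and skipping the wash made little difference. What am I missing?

My best bet is proteolysis. Peptidases act until the brain freezes and probably resume on thaw-mounting. Enkephalin is several times more concentrated in the globus pallidus, so it stays visible there while the caudate-putamen fades and scarce nociceptin disappears. Immunostaining compresses that regional difference and may also detect proenkephalin.

Inactivate the enzymes in your next brain before freezing: heat it whole in a conductive stabiliser at 95 °C, starting within a minute of decapitation. Expect slight flattening and small voids, tolerable at 150 µm. Compared with your frozen brains, intact peptides should rise and des-tyrosine fragments fall. Without a stabiliser, freeze faster, dry each section immediately under vacuum and avoid rewarming it, but don't read missing signal as absence.

Your standard argues against regional suppression, but because it arrives with the matrix, it misses both proteolysis and poor extraction. Wetter, slower spray passes should improve extraction at some cost in resolution.

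To separate these, spray labelled enkephalin onto one freshly mounted section, then handle it as usual. Labelled breakdown products point to proteolysis, though their absence won't exclude losses before freezing. Dry two neighbouring sections immediately and compare normal and wetter sprays. Include Met-enkephalin and its extended heptapeptide and octapeptide in your search, along with sodium and potassium adducts.

For more sensitivity, try 100 to 150 µm pixels with more shots, or targeted MS/MS. You can also punch both regions from any remaining frozen tissue, extract in hot dilute acetic acid and run LC-MS/MS to see how much enkephalin and nociceptin survived.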